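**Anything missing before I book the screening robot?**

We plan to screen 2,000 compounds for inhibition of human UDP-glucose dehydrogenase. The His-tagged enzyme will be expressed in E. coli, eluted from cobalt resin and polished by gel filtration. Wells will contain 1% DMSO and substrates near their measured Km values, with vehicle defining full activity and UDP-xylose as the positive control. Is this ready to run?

**Accepted answer**

Your scale depends on the vehicle wells being free of the effect you're seeking. When biological material brings in that effect itself, additions have less room to show theirs. Cell culturists meet this with platelet lysate, which can activate interferon signalling in untreated glioblastoma cells and probably shrinks responses to test compounds.

In your wells, the source is the enzyme stock. It retains an E. coli inhibitor, UDP-4-keto-xylose, even after gel filtration. "Full activity" will therefore include a lag, and inflated Km values will steer you towards excessive substrate concentrations. You could miss weak competitive hits.

So add one step before booking. With the protein still on the resin, wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm trace returns to baseline. Leave out glycerol, which complexes borate. After elution and dialysis, check that boiling releases essentially no nucleotide absorbing at 262 nm and that the lag has gone. Then remeasure both Km values and set your substrate concentrations from those.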